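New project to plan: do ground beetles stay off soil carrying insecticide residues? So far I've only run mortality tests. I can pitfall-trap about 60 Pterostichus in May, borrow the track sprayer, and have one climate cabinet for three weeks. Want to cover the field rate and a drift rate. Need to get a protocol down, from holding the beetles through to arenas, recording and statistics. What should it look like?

I'd test beetles singly in half-treated arenas, with 20 each on field rate, drift rate and water control, all against water-sprayed soil. Use one species and balance the sexes. This should detect strong avoidance but may miss subtle effects.

Empty dry, covered pitfalls daily. House beetles individually on damp soil with a shelter at about 18 °C and 16 hours of light, feeding soaked cat biscuits. Use week one for acclimation and a pilot, and withhold food for 48 hours before testing.

Spray separate half-trays of sieved, firmed soil at 200 to 400 L/ha, using 2.77% of field rate for drift, the standard arable value at one metre. Once deposits dry, pair them flush in smooth boxes about 30 by 20 cm, without shelters. Match moisture by weight, because carabids follow dampness.

Run six beetles nightly for ten nights, two per group, with fresh soil and randomised sides. Release centrally at lights-off and film for four hours under infrared. Score time per side, speed and crossings, then survival at 48 hours. Flag knockdown, which can masquerade as preference.

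Analyse one proportion per beetle by beta regression, with night as a block, comparing each rate against controls and reporting confidence intervals. If you catch fewer than 40, drop the drift rate to preserve replication.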